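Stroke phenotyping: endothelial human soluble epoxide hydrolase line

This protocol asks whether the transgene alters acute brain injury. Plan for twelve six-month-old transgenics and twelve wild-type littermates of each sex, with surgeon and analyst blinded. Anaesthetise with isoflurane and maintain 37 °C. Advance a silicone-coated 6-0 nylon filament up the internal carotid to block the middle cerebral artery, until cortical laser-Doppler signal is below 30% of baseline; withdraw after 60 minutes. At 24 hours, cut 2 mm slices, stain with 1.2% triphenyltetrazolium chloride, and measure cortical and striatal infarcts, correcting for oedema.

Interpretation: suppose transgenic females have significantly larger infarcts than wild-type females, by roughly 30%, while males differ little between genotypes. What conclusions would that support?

The obvious reading is that extra endothelial soluble epoxide hydrolase worsens acute ischaemic injury in females, with no clear effect in males.

That could be undone if the filament happened to block the artery more completely in transgenic females. However, every animal must meet the same Doppler criterion and undergoes the same 60-minute occlusion, and the surgeon is blinded. Placement will still vary, but this should add scatter without favouring either genotype across twelve littermates per group. Residual flow could differ below the threshold if the transgene impairs collateral dilation, which is plausible because the enzyme degrades vasodilatory epoxyeicosatrienoic acids. That would be one way in which the transgene causes injury, so it would leave the conclusion intact.

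The straightforward reading therefore holds. Report cortical and striatal volumes with confidence intervals, and use the genotype-by-sex interaction to judge whether the effect differs between sexes. The data support the conclusion that the transgene enlarges 24-hour infarcts by roughly 30% in females, through a mechanism still to be established.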